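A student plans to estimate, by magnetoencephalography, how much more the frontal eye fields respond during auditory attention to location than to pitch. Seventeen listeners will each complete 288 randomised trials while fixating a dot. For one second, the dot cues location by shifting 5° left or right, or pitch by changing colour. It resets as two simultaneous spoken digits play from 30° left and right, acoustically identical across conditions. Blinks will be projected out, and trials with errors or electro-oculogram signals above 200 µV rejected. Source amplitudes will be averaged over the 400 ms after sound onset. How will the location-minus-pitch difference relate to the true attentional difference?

Consider what the eyes do during the cue. Listeners are told to fixate the dot, so when it jumps 5° they will tend to follow it. When it resets at sound onset, they will saccade back roughly 200 ms later, inside your measurement window. The colour cue prompts no such movement.

Your cleaning will not remove those trials. At roughly 10–20 µV per degree, a 5° saccade produces 50–100 µV, well below the 200 µV threshold, and blink projection mainly captures a different, vertical field pattern. Residual eye artefact can leak into frontal sources. More importantly, the frontal eye fields help generate saccades, so even perfect artefact removal would leave real oculomotor activity, plausibly as large as the attentional effect or larger. Averaging left and right trials will not cancel it, since both recruit the region.

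The difference will most likely overestimate the true attentional difference, and could be positive even if there were none. Use matched central cues that never move, such as counterbalanced colours or symbols, and reject saccades above about 1° with eye tracking. Tightening rejection alone would discard most location trials and leave the visual response to the jump.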